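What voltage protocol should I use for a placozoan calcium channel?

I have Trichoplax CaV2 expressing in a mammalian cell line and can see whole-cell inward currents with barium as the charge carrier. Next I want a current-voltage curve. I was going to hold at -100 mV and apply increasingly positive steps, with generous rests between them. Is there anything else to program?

**Best answer:** Yes, add a 50 ms prepulse to -200 mV immediately before every test step. Without it, this channel's barium current shrinks from pulse to pulse, even if you rest the cell for 60 s at -100 mV. Your later, more positive steps would read too small, probably pulling the curve's peak negative. The prepulse stops that decay, although its mechanism is unknown. Start with 30 s between sweeps, and confirm that repeated steps to +10 mV give constant peaks. Watch the leak, because -200 mV can stress seals.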